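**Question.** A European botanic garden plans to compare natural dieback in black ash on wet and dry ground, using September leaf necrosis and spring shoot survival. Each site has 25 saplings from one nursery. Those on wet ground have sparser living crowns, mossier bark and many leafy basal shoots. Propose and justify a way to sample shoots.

**Model answer.** The sites offer different mixtures of sampling units, and pooling unlike units turns a difference in mixture into an apparent effect. In ancient dental plaque, for example, lumping together two bacterial species whose proportions vary with sample age creates false evidence of evolution.

Here, wet ground would contribute more sprouts and might wrongly appear safer. In common ash, limited evidence shows that vigorous sprouts with more than 20 leaves can have much less necrosis and mortality, for unknown reasons. Black ash may do likewise.

I would tag two branch terminals per sapling and follow sprouts separately, recording origin, leaf count and crown dieback. I would test for a class difference within each site, and compare sites using ordinary shoots.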